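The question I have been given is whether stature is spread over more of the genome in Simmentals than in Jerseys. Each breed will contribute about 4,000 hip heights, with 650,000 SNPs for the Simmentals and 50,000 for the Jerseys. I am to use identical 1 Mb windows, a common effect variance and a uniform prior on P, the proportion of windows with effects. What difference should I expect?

The two fits have equal amounts of evidence but very unequal room to manoeuvre. When adjustable terms swamp the data, a model can find work for almost every batch of them, probably in explaining random scatter. Its tally of active batches then partly reflects how many terms it was handed.

A Simmental window gets thirteen times as many SNPs as a Jersey window. So I expect a higher Simmental P, perhaps close to one, even if the biology is identical. I would be presenting a difference between chips as a difference between breeds. Letting variances vary by window could produce a false similarity, with both estimates sitting by the same initial value.

I'll estimate P in both breeds on about 50,000 evenly spaced SNPs, thinning the Simmental panel and keeping the variance common. Each included window will have ten SNPs expected in the model, and each breed will get chains from 0.04 and 0.4. Stature has some sizeable loci, and the simulations behind this method don't cover major genes, so I'll check recovery on each breed's genotypes using artificial traits that include them. If that passes, I'll compare the two pilot posteriors. For the dense Simmental fit, I'll drop to two expected SNPs per included window, update the variance prior and fix P at its pilot mean.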